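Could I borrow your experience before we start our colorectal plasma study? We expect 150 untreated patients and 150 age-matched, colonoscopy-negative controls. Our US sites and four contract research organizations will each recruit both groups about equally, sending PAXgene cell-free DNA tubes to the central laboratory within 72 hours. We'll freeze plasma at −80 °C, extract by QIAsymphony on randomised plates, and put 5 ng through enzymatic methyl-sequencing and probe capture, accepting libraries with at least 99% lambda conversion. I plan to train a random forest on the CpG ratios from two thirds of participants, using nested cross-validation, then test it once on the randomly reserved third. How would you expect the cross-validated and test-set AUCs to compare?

I first want to know whether anything would help the model in cross-validation and then disappear in the test set. Site and handling are candidates, since shipping delays can add leukocyte DNA. But each source recruits both groups about equally, the tubes stabilise cells, and plates are randomised, so these factors should mostly add noise. Any residual confounding would also be shared by a randomly reserved third. It could affect performance in a new population, but would not open a gap here.

Next I think about leakage. With many CpGs and only 200 training participants, choosing features on all of them before cross-validation could inflate the AUC substantially. Properly nested cross-validation prevents this, provided filtering, imputation and tuning stay inside the folds, and I see no reason to assume otherwise. The final model also trains on slightly more people than each fold's model, which might gain it roughly 0.01.

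That leaves sampling noise. With about 50 patients and 50 controls in the test set, and an illustrative AUC of 0.85 to 0.90, I estimate a standard error of roughly 0.035 to 0.04, and somewhat less for cross-validation.

I would expect the two AUCs to be similar, with no systematic drop on testing. They will usually fall within about 0.05 of each other, in either direction, and a gap approaching 0.09 could still be chance. Both would estimate performance in this case-control population, which may be better than performance in screening.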